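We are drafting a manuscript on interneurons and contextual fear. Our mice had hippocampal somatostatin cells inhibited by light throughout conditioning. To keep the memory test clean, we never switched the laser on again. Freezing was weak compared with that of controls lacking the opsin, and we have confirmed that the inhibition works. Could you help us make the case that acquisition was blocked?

What stands out is that the laser never came on again. Your mice have never been tested in the state in which they learned, and a memory acquired during somatostatin inhibition can stay hidden until that inhibition returns. Published outcomes are inconsistent, so find out whether yours does before claiming blocked acquisition.

Repeat the training and test roughly a day later, without shocks. Every mouse should visit both the original context and a distinctly new one, since somatostatin inhibition can evoke freezing somewhere new, whereas other manipulations may need the original surroundings. Counterbalance the visits and finish with your usual recall test.

During each visit, record a two-minute baseline, three minutes of the training illumination and a two-minute recovery. Compare the change in percent freezing, light minus baseline, against fluorophore controls given identical shocks and light. Opsin mice conditioned without light will show whether inhibition causes freezing by itself.

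If either context reveals a reversible increase that depends on pairing, report a memory that natural cues retrieve poorly. If recall stays weak throughout while controls learn, describe the result as consistent with impaired formation or consolidation.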